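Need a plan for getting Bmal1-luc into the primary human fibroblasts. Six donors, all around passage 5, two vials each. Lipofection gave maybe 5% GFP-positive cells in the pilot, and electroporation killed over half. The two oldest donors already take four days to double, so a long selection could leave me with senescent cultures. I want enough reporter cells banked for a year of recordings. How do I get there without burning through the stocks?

I'd use a lentiviral Bmal1-luc reporter with a puromycin marker. It is the standard route for primary fibroblasts, and transduction is usually efficient enough that selection takes only a few days. You'll need BSL-2 approval.

1. Make or buy one concentrated, VSV-G pseudotyped batch for all six donors, and freeze single-use aliquots at -80°C.
2. Pilot on leftover cells or your fastest grower. Try MOIs of about 1, 3 and 10 with 4 to 8 µg/mL polybrene, and run a puromycin kill curve from 0.5 to 2 µg/mL. Take the lowest MOI at which about 70 to 80% survive selection. If polybrene is toxic, use protamine sulfate.
3. Thaw one vial per donor, leaving the second untouched. Refreeze some untransduced cells at the first split.
4. Transduce overnight at 40 to 50% confluence. Start puromycin 48 to 72 hours later and stop when an untransduced control is dead, usually in three to four days.
5. Expand for two or three passages, splitting the oldest donors no harder than 1:2. Growth at 3 to 5% oxygen helps delay senescence if you have it.
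6. Bank small vials of about 200,000 to 300,000 cells. One thaw a month plus spares is 15 vials, or roughly 3 to 5 million cells per donor. From 500,000 survivors, that is about three doublings, or two weeks for your slowest lines.
7. Test one vial per donor for mycoplasma and for rhythms after synchronizing with 100 nM dexamethasone.

If the oldest donors struggle, skip selection, since untransduced cells add no light. You can also transduce a few dishes fresh before each recording. Keep hTERT immortalization as a last resort, particularly if donor age is part of your question.

Track population doublings and compare donors at similar levels, because senescence itself can alter period and amplitude. Reserve one serum lot for the whole year, too.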